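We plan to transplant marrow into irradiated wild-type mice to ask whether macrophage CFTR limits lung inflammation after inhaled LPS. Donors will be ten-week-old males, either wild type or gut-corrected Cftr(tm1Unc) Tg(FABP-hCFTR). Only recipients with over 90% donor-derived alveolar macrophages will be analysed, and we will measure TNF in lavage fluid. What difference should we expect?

Surviving host macrophages would be most people's concern, but your inclusion threshold deals with that.

I would ask instead whether your deficient cells are deficient, since they hold a working gene that is only meant to be idle. When something written off as inactive keeps working, outcomes look independent of it. The targeting factor TRC40 offers a loose analogy: its supposedly ruined binding groove still holds certain proteins, possibly electrostatically, so they seem to bind elsewhere.

Your graft brings the human transgene with it. I suspect you would see little difference, and be tempted to attribute everything to epithelial CFTR.

Despite its intestinal promoter, that transgene is expressed in marrow-derived macrophages, and reportedly in alveolar ones. Whether it restores function is unproven, but normal inflammation would not rule out a role for macrophage CFTR. Take marrow from transgene-free nulls and wild-type littermates. Then sort donor macrophages from the recipients' lungs, and confirm deficiency with RNA assays and an antibody covering both mouse and human CFTR.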